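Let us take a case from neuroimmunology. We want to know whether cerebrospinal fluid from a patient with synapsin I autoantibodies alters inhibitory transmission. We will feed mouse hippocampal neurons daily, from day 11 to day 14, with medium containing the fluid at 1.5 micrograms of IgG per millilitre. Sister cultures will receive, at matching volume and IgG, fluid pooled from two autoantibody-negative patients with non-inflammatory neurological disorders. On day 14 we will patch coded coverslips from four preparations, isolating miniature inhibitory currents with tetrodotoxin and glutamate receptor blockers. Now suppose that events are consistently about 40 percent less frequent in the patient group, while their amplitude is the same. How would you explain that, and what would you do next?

Follow the fluid into the dish first. At typical cerebrospinal IgG concentrations, it makes up roughly a few percent of the medium, bringing cytokines, medication and any other autoantibodies with it. Matching volume and total IgG does not match these. Dilution and recording washout make an acute drug effect unlikely, but a second antibody could act over three days. Synapsin antibodies, meanwhile, must enter neurons and reach the cytoplasmic face of vesicles. That is plausible, but your comparison does not track them, so attribution remains open.

Now follow an event from terminal to count. It needs a surviving synapse, vesicle fusion, receptors and a current above threshold. Smaller currents could disappear into noise and masquerade as lower frequency, but losing 40 percent that way should visibly change the amplitude distribution. With comparable noise and access resistance, unchanged amplitudes make this unlikely.

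I would conclude that this patient's fluid reduces miniature inhibitory transmission, most likely through less spontaneous GABA release or fewer functional inhibitory synapses, with postsynaptic responsiveness preserved at those remaining. Synapsin antibodies are the leading candidate, but are not yet the demonstrated cause.

Next, deplete the fluid on immobilized synapsin I, verify removal, and compare it with mock-depleted fluid at equal volume. Then add back the eluted antibodies. Loss and restoration of the effect would establish their role, and testing synapsin I knockout neurons would support target dependence. Count VGAT/gephyrin puncta and interneurons, and measure evoked paired-pulse responses, to distinguish synapse loss from altered release.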